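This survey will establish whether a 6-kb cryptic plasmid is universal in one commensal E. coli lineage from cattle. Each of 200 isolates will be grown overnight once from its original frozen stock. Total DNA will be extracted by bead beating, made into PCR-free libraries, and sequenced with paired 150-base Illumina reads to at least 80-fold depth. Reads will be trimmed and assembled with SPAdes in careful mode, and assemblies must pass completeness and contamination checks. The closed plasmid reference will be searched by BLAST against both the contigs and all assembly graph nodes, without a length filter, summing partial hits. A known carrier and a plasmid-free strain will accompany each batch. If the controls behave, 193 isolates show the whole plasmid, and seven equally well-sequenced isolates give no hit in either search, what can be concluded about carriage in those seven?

Seven true negatives would overturn universality, so the conclusion rests on whether a carrier could yield no hit. Loss during culture is a small risk, because one overnight growth from the original stock is unlikely to clear a plasmid from nearly every cell. Bead beating of total DNA shears small circles into fragments that can enter a library, and PCR-free preparation limits amplification bias. At 80-fold depth, even a single-copy plasmid should contribute thousands of reads. Searching graph nodes without a length filter and summing partial hits also covers a plasmid broken into pieces.

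Both searches, however, examine the output of SPAdes. Its saved graph has already been simplified, with sequence removed according to coverage and topology, and the contigs derive from that graph. Their agreement is therefore largely one observation. Small plasmids can lie far from chromosomal depth. At very high copy number, recurring sequencing errors can create a tangle that is mishandled during cleaning, while a plasmid present in few cells can be pruned as noise. Whatever is removed at that stage is invisible to either search.

The quality checks do not close this gap. Completeness is judged from chromosomal genes and would be unchanged by a missing 6-kb circle. The known carrier and the 193 positives show that assembly usually retains the plasmid, but a failure in just 3.5% of isolates, perhaps those with unusual copy number, would produce all seven negatives. A universal plasmid would then be reported as dispensable, reversing the survey's answer.

Complete disappearance from a graph is uncommon, and real absence may well be the explanation. Still, the exceptions are themselves uncommon, and the evidence needed to decide is already on disk. For now, the seven should be described only as having no plasmid detected in their assemblies. Their unassembled reads should be mapped to the reference, alongside those of the batch controls. Deep coverage along its length would establish carriage, whereas coverage no greater than in the plasmid-free strain would justify calling those stocks noncarriers.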